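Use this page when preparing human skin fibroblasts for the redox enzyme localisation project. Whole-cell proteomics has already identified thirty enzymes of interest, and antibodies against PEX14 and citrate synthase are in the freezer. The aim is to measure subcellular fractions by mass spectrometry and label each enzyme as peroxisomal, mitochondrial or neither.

Calling these organelles inseparable because they share pellets overlooks their different profiles.

1. Lyse gently, preserving the size differences that probably drive separation.
2. Pellet in nine increasing steps to 120,000 × g, keeping the supernatant. This can outperform 8–18% equilibrium iodixanol for this pair, although denser iodixanol after pelleting works in mouse liver, where peroxisomes band denser.
3. Blot both markers across trial fractions, because single-line evidence may not transfer and laboratories differ.
4. Compare normalised profiles, scrutinising peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, which tend to separate worst.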